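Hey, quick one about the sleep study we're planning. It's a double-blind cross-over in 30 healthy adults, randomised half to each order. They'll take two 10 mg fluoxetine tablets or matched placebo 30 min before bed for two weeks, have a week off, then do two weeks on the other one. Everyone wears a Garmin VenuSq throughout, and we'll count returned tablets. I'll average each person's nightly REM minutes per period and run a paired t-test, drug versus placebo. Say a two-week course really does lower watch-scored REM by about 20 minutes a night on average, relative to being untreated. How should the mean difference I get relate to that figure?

If this study gave the wrong number despite good blinding, balanced orders and perfect tablet counts, I'd look first at what was still in people's blood during placebo. Fluoxetine has a half-life of about four to six days after repeated dosing, and its active metabolite, norfluoxetine, lasts roughly one to two weeks per half-life. Your washout is only about one half-life of the combined active material, so the fifteen people who take the drug first will still be exposed during placebo.

For that to be negligible, their placebo exposure would have to be a small fraction of their treatment exposure. But levels are still building during the two-week course, and placebo covers days 7 to 21 after the last dose. With an effective half-life of seven to ten days, I roughly estimate average placebo exposure at 45–65% of the treatment average. The remaining REM effect could be greater still, because serotonin transporter occupancy falls more slowly than concentration. Adaptation might offset some of it, but a clean return to baseline is unlikely.

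Counterbalancing cancels ordinary period effects, but it won't cancel this. The placebo-first group should show the full 20-minute reduction. If the drug-first group still loses roughly 10–15 minutes on placebo, their difference will be only 5–10 minutes. The overall estimate therefore loses half of the carryover.

I'd expect your mean difference to understate the true effect, at roughly 12–15 minutes less REM rather than 20, and nearer 10 if suppression persists almost fully. Use a washout of at least five or six weeks, preferably eight, or switch to parallel groups with a baseline run-in. If the schedule is fixed, prespecify a first-period-only comparison, adjusted for pretreatment watch data, which avoids the bias at a cost in precision. Don't rely on a nonsignificant carryover test, because it will have little power with 30 people.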